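An intervention meant to abolish a function may only weaken it, and favourable conditions can disguise the weakness. For example, an enzyme deprived of one of three attachments for its iron-sulfur cluster can work surprisingly well after the cluster is rebuilt. Plentiful iron and sulfur probably compensate, making the attachment appear needless.

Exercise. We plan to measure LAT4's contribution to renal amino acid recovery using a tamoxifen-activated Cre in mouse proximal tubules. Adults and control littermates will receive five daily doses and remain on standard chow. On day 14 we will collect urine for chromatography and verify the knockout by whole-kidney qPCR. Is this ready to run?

Solution. The plan assumes total loss of function without measuring the thing that functions. Transporter made before deletion corresponds to the still usable cluster site, and an undemanding diet to the forgiving rebuilding conditions. Urine could look almost normal, understating LAT4's contribution. Unlike the weakened site, however, this remainder should fade with time.

After doxycycline-driven deletion, LAT4 survives its mRNA by weeks, with cortex about 30% depleted at two weeks and 90% at five with a booster. Suspect the same delay with tamoxifen, and check by immunoblotting cortical and medullary membranes separately at two, four and five weeks. Provisionally move collection to week five, and let the pilot show whether redosing is needed. Feed isocaloric 18% or 40% casein for the last week to challenge spare capacity, and confirm about 90% cortical protein loss in the experimental mice.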